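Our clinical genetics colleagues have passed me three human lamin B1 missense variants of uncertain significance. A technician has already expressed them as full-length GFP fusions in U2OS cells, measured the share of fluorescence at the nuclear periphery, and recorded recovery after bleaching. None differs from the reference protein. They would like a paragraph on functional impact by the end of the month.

My worry is that they will read this as two independent reassuring findings. Lamin B1 keeps its farnesyl group, and a membrane tether could supply both peripheral signal and low mobility despite faulty assembly. That idea rests on sparse fly evidence, so I have to test whether it holds for the human protein.

I will order a nonfarnesylatable copy of the reference and of each variant, with serine replacing the CaaX cysteine. All eight plasmids go into U2OS cells at comparable expression. The untethered reference matters most, because without it I could blame a variant for the weaker rim that tether loss causes anyway. Within each set, I will compare localization after one and two days, then compare mobile fractions in matching compartments, using (plateau − postbleach)/(prebleach − postbleach).

Should a variant depart from its reference only when untethered, I will report possible compensation by the anchor. Cytoplasmic buildup could mean poor import or poor retention. Even if nothing changes, my paragraph must explain that the cells' own lamins might be covering for the variant.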